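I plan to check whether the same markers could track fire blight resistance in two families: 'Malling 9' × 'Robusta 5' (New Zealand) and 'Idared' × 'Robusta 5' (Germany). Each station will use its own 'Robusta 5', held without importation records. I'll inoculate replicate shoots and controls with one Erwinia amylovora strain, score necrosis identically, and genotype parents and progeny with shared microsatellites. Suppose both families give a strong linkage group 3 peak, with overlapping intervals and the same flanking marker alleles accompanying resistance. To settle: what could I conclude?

Let's start with the two trees called 'Robusta 5'. Without importation records, we could be dealing with a mislabelled tree or a seedling at one station. But we are genotyping both parents with shared microsatellites, so a different tree should reveal itself through mismatches at these highly variable loci. And to mislead us about marker usefulness, it would need resistance in the same region, coupled to the same alleles on both sides. That would most plausibly mean it carries the same chromosome segment, in which case the markers still work.

Next, could 'Malling 9' or 'Idared' be supplying the effect? The parental genotypes let us follow which parent transmitted each informative allele. Two different susceptible parents producing matching peaks and allele associations is far less likely than a contribution from the shared donor.

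Finally, the stations will differ in growing conditions, which can change the amount of necrosis and the apparent effect size. We are comparing genotypes within each family, though, so those differences won't manufacture matching linkage. Agreement across sites strengthens the result.

So we can conclude that the same flanking markers track a major linkage group 3 resistance from 'Robusta 5' in both families, most simply through one shared resistance haplotype. We can use them to select in both crosses against the strain tested, allowing for occasional recombinants. Overlapping intervals don't identify the causal gene or establish protection against other strains, but neither is needed to answer the question we asked.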